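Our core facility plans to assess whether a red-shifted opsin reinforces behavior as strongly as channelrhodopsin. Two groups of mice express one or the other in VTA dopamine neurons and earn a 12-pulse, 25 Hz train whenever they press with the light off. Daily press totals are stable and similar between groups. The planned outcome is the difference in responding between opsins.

Immediate re-arming can push both groups to maximal pressing speed, masking a weaker opsin. We will instead compare square-root press counts with reward unavailable for 1 s after train offset, using the last five minutes of ten-minute blocks. Because support is sparse and laboratories differ, a pilot will cover 0, 1, 3, 10 and again 0 s. Three seconds can suppress mice, although rats can sustain 20 s intervals. We will additionally pilot 5–10 presses per reward, which may collapse responding or reveal differences. Support for those ratios comes from stimulation frequency in rats.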